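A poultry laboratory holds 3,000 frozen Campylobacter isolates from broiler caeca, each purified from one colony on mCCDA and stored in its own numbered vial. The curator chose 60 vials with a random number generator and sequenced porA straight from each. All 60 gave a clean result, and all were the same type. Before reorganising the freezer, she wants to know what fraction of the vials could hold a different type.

Start with how an isolate reaches the data. A cell in the gut becomes a pickable colony, that colony is stored, and its vial is drawn for typing.

The first step can favour some types so strongly that others, though abundant and growing on the same plate, are never picked. A question about the caeca would therefore need deep amplicon sequencing of the contents and of a whole-plate sweep. The curator, however, is asking about the vials. Only a random draw separates that population from her data, so the ordinary binomial bound applies.

1. Let f be the fraction of vials holding other types. One draw misses them with probability 1 − f.
2. Only 2% of the vials were drawn, so the draws are nearly independent, and all 60 miss with probability about (1 − f)^60.
3. Setting this to 0.05 gives f = 1 − 0.05^(1/60), or about 0.049.

She can report, with 95% confidence, that at most about 5% of the stored vials hold another porA type.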